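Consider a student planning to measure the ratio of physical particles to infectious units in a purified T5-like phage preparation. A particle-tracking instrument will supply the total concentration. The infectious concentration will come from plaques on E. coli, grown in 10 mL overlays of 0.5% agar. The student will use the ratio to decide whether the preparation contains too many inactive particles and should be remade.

Every plaque missed makes the preparation look worse. For such phages, 0.5% agar gives counts two to four times below those in 0.3% agar, inflating the ratio by the same factor. Soft agarose also falls short, with about a third fewer plaques than soft agar and half the diameter or less. Plate instead in LB containing 3 g of agar per liter, over a 1.5% base. Calculate plaques / (dilution fraction × mL plated), and divide the particle concentration by this titer. Base the decision to remake on that ratio.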